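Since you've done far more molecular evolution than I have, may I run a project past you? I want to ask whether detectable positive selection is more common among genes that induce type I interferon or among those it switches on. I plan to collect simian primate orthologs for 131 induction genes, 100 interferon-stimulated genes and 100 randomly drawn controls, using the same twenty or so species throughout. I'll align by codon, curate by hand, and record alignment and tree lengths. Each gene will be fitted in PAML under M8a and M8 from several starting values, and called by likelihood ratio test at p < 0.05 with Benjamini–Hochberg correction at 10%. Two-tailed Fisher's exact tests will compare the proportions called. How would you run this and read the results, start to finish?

M8 allows a class of codons with dN/dS above one, while M8a fixes that class at one, so the test detects recurrent amino acid change and gains power with more codons and more divergence. Your shared species set and recorded lengths let you check that the categories are comparable there.

Does having 131 genes in one group matter? Fisher's test accounts for group size, and comparing 131 with 100 gives a standard error only about 6% smaller than comparing 100 with 100. That slight gain in precision biases neither proportion, so keep them all.

I'd curate blind to category, keep each model's best likelihood across starts, and compare twice the log-likelihood difference with chi-square on one degree of freedom, which is conservative. Apply Benjamini–Hochberg across all 331 genes, then run the three Fisher comparisons, reporting odds ratios and intervals.

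The direct comparison of induction and stimulated genes answers your question, and the controls show whether either exceeds background. You can reliably detect gaps of roughly 15 to 20 percentage points, so a null result leaves smaller differences open.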